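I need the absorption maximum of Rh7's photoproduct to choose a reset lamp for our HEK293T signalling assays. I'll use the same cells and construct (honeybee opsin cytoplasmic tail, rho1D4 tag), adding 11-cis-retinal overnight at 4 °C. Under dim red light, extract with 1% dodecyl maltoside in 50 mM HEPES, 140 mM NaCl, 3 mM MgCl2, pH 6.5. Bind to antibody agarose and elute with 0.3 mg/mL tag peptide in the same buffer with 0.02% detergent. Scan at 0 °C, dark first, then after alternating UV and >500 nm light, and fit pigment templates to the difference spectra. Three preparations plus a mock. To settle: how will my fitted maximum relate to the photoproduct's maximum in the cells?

Let's put the cuvette beside the cell and see what changes. The protein and chromophore are the same, so any effect of the tail or tag is shared. We do exchange a warm membrane for cold detergent, but the colour is set by residues packed around retinal inside the helical bundle. Dodecyl maltoside generally preserves that pocket, and repeated photoreversal would show that it remains functional. We might expect a shift of roughly 5 to 10 nm, whereas it would take several tens of nanometres to change our lamp choice for a band roughly 100 nm wide.

Then we have pH 6.5 against about 7.4 in the assay. If the photoproduct's Schiff base titrated in that interval, cells would hold less of the visible form and more of a deprotonated ultraviolet form. That would mainly change the visible band's height, leaving its position much the same. Insect metarhodopsins also generally stay protonated around neutral pH, and even partial deprotonation would mostly mean a longer reset exposure.

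Finally, a difference spectrum is photoproduct gained minus dark pigment lost, so overlap can push its peak away from the true maximum. Fitting both components addresses this, and incomplete conversion changes only the amplitude. If the dark state has a longer visible tail than its template allows, some bias could remain. We can limit that by anchoring the fit on the long-wavelength flank and inspecting the residuals. With one peak in the ultraviolet and the other well into the visible, the remaining error should be small beside the bandwidth.

We should therefore expect the fitted maximum to match the cellular one closely, within roughly 10 nm, which is good enough to choose the lamp. We would pick an LED at or somewhat to the red of that maximum, with no ultraviolet or violet output, so that it drives the photoproduct back while minimally re-exciting the dark state.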